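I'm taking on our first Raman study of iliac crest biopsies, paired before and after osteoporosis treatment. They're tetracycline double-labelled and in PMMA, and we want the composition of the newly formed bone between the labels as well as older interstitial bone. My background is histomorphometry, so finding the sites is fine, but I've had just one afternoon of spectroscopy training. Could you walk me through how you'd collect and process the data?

I'd collect point spectra at 785 nm, using the labels to compare bone of matched tissue age.

1. Use unstained, polished blocks or thick sections, blinded to time point. Photograph the labels under fluorescence, with landmarks for relocating them.
2. Calibrate daily on silicon (520.7 cm⁻¹) and record pure PMMA from each block.
3. Start with a 50× objective, 10 to 20 mW at the sample and three 10 s accumulations over 350 to 1800 cm⁻¹. Repeat one spot to check for damage.
4. Take three points midway between the labels at five or more sites, plus similar numbers in interstitial bone. Keep cortical and cancellous sites separate, and measure each pair in one session.
5. Remove cosmic spikes, subtract PMMA until its 812 peak disappears, and correct all baselines identically. Avoid anchoring on the matrix shoulder at 380 to 410, which would subtract real phosphate.
6. Calculate mineral-to-matrix as the 430 phosphate area over amide III (1215 to 1300), which is fairly insensitive to lamellar orientation. The shoulder inflates this, especially in new bone, so fit 375 to 500 with four phosphate Gaussians plus one near 392, summing only the four. If fits are unstable, integrate 410 to 460 throughout, accepting some matrix signal. Carbonate-to-phosphate is the 1070 area over 960, and crystallinity is the reciprocal of the 960 width at half height.
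7. Average by site type within each biopsy, then compare within patients.

Practise on a spare block with a spectroscopist checking the first spectra. Also survey the labels early: antiresorptives can leave double labels scarce or too close to resolve, so decide beforehand whether to sample beside single labels and report those separately.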